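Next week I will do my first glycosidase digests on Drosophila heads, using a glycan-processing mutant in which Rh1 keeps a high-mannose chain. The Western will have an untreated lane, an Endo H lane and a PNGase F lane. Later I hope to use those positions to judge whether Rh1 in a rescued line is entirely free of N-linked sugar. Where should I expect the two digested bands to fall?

Add a fourth lane containing a mixture of the two stopped digests, since that tells you what your own gel can separate. Make sure that each reaction is complete, put nonionic detergent in before PNGase F to counter the SDS, and match the final buffers. Run the four lanes next to each other, in duplicate.

Both products should fall below untreated Rh1, but the Endo H band can stay slightly above the other even after full digestion. Don't discard the experiment over that. Endo H leaves one GlcNAc, which is the likely cause, although PNGase F's conversion of asparagine to aspartate might also explain it. There is little evidence to go on and gels differ, so allow for the gap without relying on it.

If the mixed lane repeatedly gives a doublet, run your rescued line beside both references, with and without each enzyme. An unshifting band at the PNGase F position supports the absence of N-glycan without proving it chemically. If the mixed lane gives one band, get better separation or mass spectrometry before judging the rescue.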